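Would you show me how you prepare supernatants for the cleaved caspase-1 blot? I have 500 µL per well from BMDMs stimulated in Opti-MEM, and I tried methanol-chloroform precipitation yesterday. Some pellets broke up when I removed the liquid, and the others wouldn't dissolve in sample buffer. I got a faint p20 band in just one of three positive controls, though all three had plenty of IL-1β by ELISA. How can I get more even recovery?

Your losses probably come from disturbing the pellets and then overdrying them. I'd keep the method and handle it this way.

Clear the supernatant at 500 g for five minutes. To 500 µL, add 500 µL methanol and 125 µL chloroform, vortex, and spin at 15,000 g for five minutes. The protein is at the interface, so remove the upper layer but leave about 50 µL above it. Add 500 µL methanol, invert gently, and spin for ten minutes with the hinge outward.

Pipette off the liquid, respin briefly, and take the remainder with a gel-loading tip. If a pellet breaks, spin it again. Air-dry for only about five minutes, stopping before it turns chalky. Add 30 to 40 µL of 2× reducing Laemmli buffer, shake at 50°C for 15 minutes, then heat at 95°C for five.

Load half on a 15% gel, transfer to 0.2 µm membrane, and check recovery with Ponceau. Make sure your antibody recognises mouse p20.

If pellets remain troublesome, try 0.02% deoxycholate and 10% TCA on ice for 30 minutes, followed by spinning and two cold acetone washes. If the sample buffer turns yellow, add 1 M Tris base a microlitre at a time until it is blue.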